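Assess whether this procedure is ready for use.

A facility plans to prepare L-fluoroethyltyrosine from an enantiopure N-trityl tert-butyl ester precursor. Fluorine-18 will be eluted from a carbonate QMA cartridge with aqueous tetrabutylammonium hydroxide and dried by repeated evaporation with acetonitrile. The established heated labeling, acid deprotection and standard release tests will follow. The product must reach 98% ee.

Model answer. The familiar concern is that water weakens fluoride as a nucleophile, but the evaporations take care of that.

More interesting is the exposure of a chiral molecule to hot base, since reagents seldom confine themselves to the chosen site. A kinase supplied to modify a peptide for crystallography, for example, can probably modify the adjoining linker too, inviting a wrong assignment. In labeling, the unwanted change is racemization, which needs an alpha proton that base can readily remove. An N-Boc methyl ester loses most of its ee whether hydroxide or tosylate is used.

This precursor, however, carries N-trityl and tert-butyl groups. That combination gives above 99% ee even with hydroxide, probably because the proton is sheltered and less acidic. There is no reason to change the eluent or add cartridge conditioning. The facility should proceed with its usual synthesis and release tests.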